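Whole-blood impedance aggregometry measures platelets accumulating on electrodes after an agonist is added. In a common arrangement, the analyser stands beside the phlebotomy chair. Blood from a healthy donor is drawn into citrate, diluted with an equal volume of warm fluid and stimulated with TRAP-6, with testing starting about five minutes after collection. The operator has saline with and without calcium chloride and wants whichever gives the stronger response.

Use plain 154 mM NaCl. Although citrate binds calcium, the benefit of replacing it depends on the sample's age. At five minutes, the TRAP response with calcium is roughly a third below its rested level, whereas the saline response is already full and appears to be the larger. For blood rested 30–120 minutes, use saline with 3 mM CaCl₂ instead. Evidence for this reversal is limited and its mechanism is unknown, so confirm it by splitting several donors' samples between both diluents at five and 30 minutes.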